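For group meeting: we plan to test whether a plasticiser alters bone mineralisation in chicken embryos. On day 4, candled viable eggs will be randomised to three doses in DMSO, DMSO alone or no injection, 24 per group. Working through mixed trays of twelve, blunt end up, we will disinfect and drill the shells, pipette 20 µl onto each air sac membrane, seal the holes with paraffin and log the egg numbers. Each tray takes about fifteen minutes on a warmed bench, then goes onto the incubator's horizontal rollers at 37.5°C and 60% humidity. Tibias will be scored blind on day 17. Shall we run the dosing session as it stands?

Randomisation, blind scoring and the two controls cover the usual design problems. Fifteen minutes on a warmed bench should cause little chilling, mixed trays spread any handling effect across groups, and day 17 tibias are mineralised enough to score. The solvent also looks modest, since 20 µl in an egg of roughly 50 ml is about 0.04%.

But that figure only applies after mixing, so where does the drop land first? In an unincubated egg, there is albumen between the air sac and the blastoderm. By day 4, the embryo and its vessels lie close under the membranes, on a yolk that floats and rotates to keep them uppermost. With the blunt end up, I expect them to sit directly beneath the dosing site. DMSO crosses membranes readily, so the embryo could meet nearly undiluted solvent, along with a concentrated pulse of plasticiser.

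The rollers would move the embryo away from the air sac, but only once the tray is finished. The first eggs dosed could therefore spend most of fifteen minutes in the worst position. The vehicle group would reveal any resulting deaths, but it could not restore the lost sample size, and tibias from selected survivors might mislead. I think this is a real risk, although I cannot predict how many embryos it would cost.

I would change the handling before running the session. Each egg should be sealed and laid on its side immediately after dosing, so that the embryo floats clear, rather than waiting for the rest of its tray. I would first try that sequence with DMSO alone on a dozen spare eggs, alongside uninjected ones, and candle them over the next two days. If survival is comparable, the full experiment can go ahead.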